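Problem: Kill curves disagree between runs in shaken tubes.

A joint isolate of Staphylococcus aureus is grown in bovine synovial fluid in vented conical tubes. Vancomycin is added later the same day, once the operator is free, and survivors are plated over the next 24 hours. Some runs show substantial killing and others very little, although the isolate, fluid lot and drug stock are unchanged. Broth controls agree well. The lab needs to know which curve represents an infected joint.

Most people first add replicates and average the curves. That may blend different models, because S. aureus aggregates keep growing while the tubes wait. Expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Infected joints can contain either, and the two may respond differently. Let the size you want determine when you dose.

1. Choose a target. Inspect whole patient aspirates for clumps, then stain with SYTO 9 and measure each aggregate's widest span by confocal microscopy. Without aspirates, use 5–30 µm for the microscopic model. This range rests on little evidence and is not a clinical limit.
2. Inoculate at about 10^5 CFU/ml and shake at 37°C and 200 rpm. Pilot each isolate and fluid lot in your actual tubes, imaging before, at and after 6 hours. Results between labs are mixed, and some setups produce clumps within 1–2 hours.
3. Dose one set when most cells lie in 5–30 µm aggregates and no clumps are visible. If that set has already clumped, restart it with a shorter incubation. Dose a second set once you can see clumps. Add an equal volume of double-strength drug in synovial fluid directly to each culture.
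4. Count parallel tubes at each dosing time. Disperse first with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). Confirm dispersal by Gram stain, and check counts against a resazurin standard curve.
5. Run broth and synovial fluid dosed at inoculation alongside, matching their inocula to those counts.
6. Disperse every sample before plating, through to 24 hours. Calculate log kill as log10(CFU/ml just after drug addition ÷ surviving CFU/ml), allowing for the twofold dilution at dosing.

Report a curve for each size before generalising about vancomycin. Accept runs by aggregate size, since requiring poor killing builds the answer into the assay.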